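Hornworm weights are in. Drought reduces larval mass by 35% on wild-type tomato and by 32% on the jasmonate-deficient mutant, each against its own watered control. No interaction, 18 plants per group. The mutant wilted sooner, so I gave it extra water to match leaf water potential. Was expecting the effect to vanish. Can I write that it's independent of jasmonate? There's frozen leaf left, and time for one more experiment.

Not quite, but you can write that "drought reduced larval mass similarly in wild-type and jasmonate-deficient plants at matched leaf water potential, suggesting that intact jasmonate synthesis is not required." The strong evidence is the 32% reduction in the mutant itself. A nonsignificant interaction doesn't establish equal effects, so analyze log mass and give the interaction's confidence interval to show how large a difference remains possible.

Matching water potential was sensible. Report both watering regimes and the measured potentials, and mention the earlier wilting, since the stress histories may have differed. Similar losses could also have different causes, such as jasmonate defenses in the wild type and poorer food in the mutant, which weights alone can't distinguish.

The main gap is that deficient mutants can be leaky, and drought might still raise jasmonate or its downstream defenses in yours. I'd use the frozen leaf to measure JA and JA-Ile in five or six plants per group, adding ABA if the facility can. The cheaper option is qPCR for proteinase inhibitor II and threonine deaminase. You want these to stay low in the droughted mutant and be clearly induced in the wild type. This works best with caterpillar-damaged tissue, since undamaged leaves may read low everywhere. Also check that larvae grew larger on watered mutants than on watered wild type, as they should if the defense is missing.

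Let those results choose the last experiment. If the mutant retains a jasmonate response, repeat the design with the insensitive mutant jai1 and its matching wild type, keeping about 18 plants per group and recording consumption too. Sow plenty, because homozygotes must be picked out from segregating seed. Persistence there would justify saying that drought can reduce growth without canonical jasmonate signaling.

If the response is already absent, test what drought does in each genotype. My first guess is lower leaf water content or reduced feeding. Run a 48-hour feeding trial on all four groups with larvae of matched size, measuring consumption, frass and growth as dry mass. Eating less points to deterrence or toughness, while growing less per amount eaten points to food quality or toxicity. The same pattern in both genotypes supports your claim. If they differ, jasmonate could still contribute in the wild type.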